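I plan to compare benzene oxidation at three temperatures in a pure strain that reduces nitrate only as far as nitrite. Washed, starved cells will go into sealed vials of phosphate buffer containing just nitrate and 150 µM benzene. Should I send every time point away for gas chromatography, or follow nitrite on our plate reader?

You would be letting a general signal stand for one contributor, which inflates the answer whenever something else adds to it. Calipers on a small mouse cheek tumor, for instance, take in muscle and report it as tumor.

For nitrite to mislead that way, the cells need another electron donor. Heavily diluted mixed enrichments seem to find one in additives such as vitamins, and can make about 0.5 mM nitrite before touching benzene. Your buffer offers nothing else to oxidise, and washing and starvation deal with carried-over food.

So use the plate reader. Sample each temperature on the same schedule, read against nitrite standards made in your buffer, and compare the linear slopes per unit of cells. Complete oxidation gives 15 nitrite per benzene, somewhat fewer if carbon goes into biomass.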